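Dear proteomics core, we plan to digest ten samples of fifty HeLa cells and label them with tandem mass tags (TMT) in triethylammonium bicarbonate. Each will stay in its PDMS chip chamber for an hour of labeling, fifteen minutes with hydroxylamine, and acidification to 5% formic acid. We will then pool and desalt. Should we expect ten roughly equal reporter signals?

Thanks for the details. Your finishing steps come from tube protocols, but will run against a different wall material. A recipe's record in one vessel doesn't establish compatibility with another, and narrow passages tolerate little gas.

In PDMS, hydroxylamine followed by formic acid can produce bubbles and darken the channels, possibly because the acid decomposes the hydroxylamine. Bubbles can displace liquid or block its exit, so equal samples could give unequal signals. We can't predict how much you would lose.

Please quench with Tris, which avoids the problem even with your buffer and acid. Add one third of the reaction volume of 200 mM Tris, pH 8, for 50 mM final. Shake for a full hour, because mixing alone can take twenty minutes. Then add an equal volume of 10% formic acid before pooling.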